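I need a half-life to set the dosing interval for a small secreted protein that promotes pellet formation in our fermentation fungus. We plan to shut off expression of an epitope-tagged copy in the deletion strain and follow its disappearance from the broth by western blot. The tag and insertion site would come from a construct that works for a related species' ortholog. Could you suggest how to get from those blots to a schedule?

First establish that the fusion restores pellets, or your schedule could rest on the decay of inactive protein. A tag tolerated by one small secreted fungal ortholog can inactivate another at the same site, while the protein still reaches the broth. Assay about three independent lines against the untagged complement, empty-vector mutant and wild type, with matched host, signal peptide and regulatory sequences. If a well-secreted fusion fails, try another tag or position first. Run the shutoff with a fusion that rescues like the untagged protein, and fit its decay to set your starting interval.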